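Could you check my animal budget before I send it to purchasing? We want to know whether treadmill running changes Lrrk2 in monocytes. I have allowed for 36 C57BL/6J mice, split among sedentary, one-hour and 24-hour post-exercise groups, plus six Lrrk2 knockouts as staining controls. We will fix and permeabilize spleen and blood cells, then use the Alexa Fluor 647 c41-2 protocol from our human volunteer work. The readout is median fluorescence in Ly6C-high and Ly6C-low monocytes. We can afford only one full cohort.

Hold the order for 36 wild types, and budget for a small pilot followed by a cohort of WT-Lrrk2 BAC mice (JAX 012466). Wild-type spleen cells have so little Lrrk2 that this stain cannot tell them from knockouts, even though the antibody recognizes the mouse protein. Cultured mouse macrophages carry roughly a fifth of the human amount, so success with your volunteers is a poor guide. You could spend the whole budget comparing background with background.

1. Buy two or three wild types, two or three knockouts and a BAC mouse first. The BAC line overexpresses unmutated mouse Lrrk2 from its own promoter, and gives a signal in both spleen myeloid cells and blood monocytes.

2. Stain all the pilot samples in one run with an antibody titration. Optimize on live CD45-positive, CD11b-positive spleen cells, then examine your monocyte gates in both tissues. Whether exercise could lift native Lrrk2 into range is a question for the pilot, so add exercised animals if you hope to rely on that.

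3. Read the controls. If even the BAC cells match the knockouts, repair the stain. If only the BAC cells separate, remove wild types from the flow budget. Keep them only for a tissue in which they separate clearly, including at rest if you want a fold change.

4. Price the three groups as BAC mice, with enough knockouts to include in every staining run. Spread the groups evenly across runs.

5. For each tissue and monocyte subset, subtract the matching knockout median from each mouse's median. Compare these corrected values between groups.

6. Describe the outcome as the response of overexpressed Lrrk2, since the native protein could respond differently. If native levels are essential, try immunoblotting sorted monocytes with N241/34, which detects Lrrk2 in cultured wild-type macrophages.

Send purchasing the pilot order now, and reserve the remaining money for BAC mice and knockouts.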